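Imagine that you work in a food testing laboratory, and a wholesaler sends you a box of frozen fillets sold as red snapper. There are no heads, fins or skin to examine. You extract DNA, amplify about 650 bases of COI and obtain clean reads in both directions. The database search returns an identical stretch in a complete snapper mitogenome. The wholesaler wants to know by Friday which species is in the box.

Most people would copy the name from that first hit, but doing so inherits any mistake in the record. A complete mitogenome can come from a misidentified fish or a faulty assembly, and raising your cutoff will never reject a 100% match. Ticks offer a warning here, because mitogenome JN248424.2 is labelled *Ixodes ricinus* while its 16S region matches *I. acuminatus*.

So ask two questions. First, could the right answer have appeared at all? List the snappers and their likely substitutes, with synonyms, and find several independent COI sequences from identified museum specimens of each. A missing species raises no alarm.

Second, does your hit belong with its supposed relatives? Cut out exactly the region you amplified, align it with those references and your fillet, and build a bootstrapped maximum-likelihood tree. If the hit sits with another species, or far from its own, put it aside for verification. It could be an error or a real lineage.

Then confirm with a second marker. If gaps or disagreements remain, keep some tissue and make Friday's answer provisional.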